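When the part being observed changes between visits, the change tends to be credited to the whole. Two things I've been reading bring this home.

Merchant ships towing plankton recorders can sample waters that show no warming over decades, even though the surrounding ocean warms. Possibly their routes creep toward colder water, so that early and late records describe different places.

In young minipigs, the skull remodels while the brain tilts relative to it. Months after surgery, the same opening exposes different cortex, and labelled sites near its outer edge can lie under bone, as though expression had failed.

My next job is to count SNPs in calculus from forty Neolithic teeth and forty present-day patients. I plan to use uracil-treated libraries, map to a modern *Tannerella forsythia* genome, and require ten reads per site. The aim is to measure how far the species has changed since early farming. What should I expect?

Mapping gives me a fixed opening, but no guarantee about which organism lies beneath it. If the species mix drifts with age, as those routes may drift, my counts will include differences between species and overstate evolution.

I should expect some Neolithic samples to do just that, though I can't predict how many. Ancient calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia* with excess SNPs and without prtH or forsylisin. I could easily mistake it for a less virulent ancestor.

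Having no coordinates or landmarks, I need genomes to tell me what I've sampled. I'll assemble each sample separately, add genomes from across the genus, and cluster at 95% average nucleotide identity. Only then will I choose references, flag mixed samples, and count SNPs within each species.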